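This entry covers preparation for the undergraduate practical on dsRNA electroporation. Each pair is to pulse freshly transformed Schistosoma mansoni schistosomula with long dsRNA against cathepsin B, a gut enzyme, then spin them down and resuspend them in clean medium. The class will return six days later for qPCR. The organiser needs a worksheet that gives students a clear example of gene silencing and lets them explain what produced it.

1. Add a soak-only group as the main demonstration. Culture about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Expect over three quarters of the transcript to go, since strong silencing depends on dsRNA remaining in the medium.
2. Keep the pulsed, washed group as a comparison. Its gut transcript will barely fall, which on its own would make the gene look resistant. The worms may take dsRNA in mainly by swallowing it, or the pulse may deliver poorly at a given setting.
3. Include a group that is pulsed and left in 30 µg/ml dsRNA. Students can then compare it with soaking before crediting the pulse, which adds no evident benefit.
4. Give every group an irrelevant-dsRNA control, so that handling effects are not read as silencing.
5. Rehearse all groups through to day-six qPCR with two batches of worms, as outcomes vary from lab to lab. If soaking silences well and matches or beats pulsing, build the worksheet around it.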